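Catheter pieces implanted under a mouse's skin are used to test whether an antibiotic kills biofilm. Left as intact tubes, they become plugged with host tissue, which probably shields the bacteria and can make a good drug seem inactive. Researchers split the tubes lengthwise before inoculating them.

An agent's potency is of little use against a target that it never meets. The place to intervene is the enclosure, and the time is before the agent is applied.

**Exercise**

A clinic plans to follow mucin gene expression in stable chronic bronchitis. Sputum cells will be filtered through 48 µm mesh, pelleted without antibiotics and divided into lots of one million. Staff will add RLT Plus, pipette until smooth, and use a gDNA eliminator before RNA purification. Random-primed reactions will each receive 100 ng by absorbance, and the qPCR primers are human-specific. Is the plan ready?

**Solution**

It needs another step. Sputum carries bacteria, which pass easily through such a mesh. Read the bacterial wall as the plugged tube, the DNA within as the biofilm, and the eliminator as the drug. The bacteria probably outlast the lysis buffer, so a smooth lysate can still yield RNA containing their DNA. Human-specific primers don't solve this. The DNA counts towards the 100 ng and may compete during random priming, making mucin transcripts seem less plentiful.

Bacteria can't be slit individually, so open them with beads. Vortex each lot in RLT Plus for 5 minutes with mixed 0.5 and 1.0 mm ceramic beads, and spin at 12,000 × g for 1 minute. Only then load the eliminator, which is still needed to take out the liberated DNA. Omit DNase, since the repeated digestions otherwise required harm RNA. Before processing the whole collection, test some RNA with universal bacterial primers and no reverse transcription, where you should see no band.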